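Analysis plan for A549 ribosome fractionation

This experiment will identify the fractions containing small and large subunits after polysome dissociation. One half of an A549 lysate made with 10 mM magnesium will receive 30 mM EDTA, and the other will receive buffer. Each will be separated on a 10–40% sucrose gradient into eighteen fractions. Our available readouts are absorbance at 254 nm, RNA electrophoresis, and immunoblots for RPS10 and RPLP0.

Labeling the strongest RPS10 lanes "40S" would probably put the treated subunit too near the top. EDTA at this dose apparently detaches nearly all RPS10, and RPLP0 partly separates from its subunit too. We will therefore assign subunits from intact 18S and 28S rRNA, separately for each gradient. All eighteen fractions, including the loading zone, will then be blotted beside input. Full-length protein in light fractions without its rRNA will be scored as released. Because the supporting evidence is limited, this comparison will also test each marker in A549 cells.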